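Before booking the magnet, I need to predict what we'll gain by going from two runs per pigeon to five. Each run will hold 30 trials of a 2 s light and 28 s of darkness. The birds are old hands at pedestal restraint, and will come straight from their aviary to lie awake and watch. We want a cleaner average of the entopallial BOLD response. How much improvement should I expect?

The square-root rule promises about 1.6 times the signal-to-noise, but it assumes that the subject stays the same while I prolong an uneventful experience. With no stake in the proceedings, an animal tends to grow sleepy, and extra trials may then bring noise with little signal.

Seasoned pigeons close their eyes in the scanner. So I'll probably gain less than the arithmetic says, and the mean peak could even fall. I can't put a number on that. Cutting out the drowsy stretches might throw away the very trials I'd booked the time for.

To make five runs useful, I'll give the birds something to stay up for, which seems to work in practice. Once it's approved, I'll take their water away overnight and present about 0.2 ml for 1 s during every light, with no response required and free drinking after the session. The pedestal should keep head motion negligible while the lower jaw moves.

The average will then reflect both light and water, which I can accept. I'll locate the entopallium with run one, measure only there in the other four, and keep a jaw-sensor trace. Wherever the drinking stops, I'll check whether the bird is asleep or has had enough.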